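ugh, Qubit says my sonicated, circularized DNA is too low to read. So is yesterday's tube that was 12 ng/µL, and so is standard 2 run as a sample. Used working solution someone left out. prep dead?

Your prep is probably fine. Standard 2 and yesterday's tube both failed too, so the measurement is at fault, most likely because that working solution has degraded or never had dye added.

Make a fresh batch with dsDNA HS dye diluted 1:200 in its own room-temperature buffer. Use 10 µL of each standard in 190 µL, vortex, leave for two minutes in the dark and recalibrate. Then read standard 2 as a sample with the volume set to 10 µL. It should give about 10 ng/µL, and yesterday's tube should be back near 12. Only then spend another 1 to 2 µL of your circles.

If the controls still fail, check that you've selected dsDNA HS and are using proper Qubit tubes, then borrow another kit, and finally try another instrument. Your DNA can wait on ice or at -20 °C.

If the controls recover but the prep still reads low, try 5 µL if you can spare it. Exonuclease treatment normally leaves only a small fraction of the input, which the broad range kit can miss. An undetectable result on a working HS assay would mean real loss, so hang on to any bead supernatants until you have a number.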